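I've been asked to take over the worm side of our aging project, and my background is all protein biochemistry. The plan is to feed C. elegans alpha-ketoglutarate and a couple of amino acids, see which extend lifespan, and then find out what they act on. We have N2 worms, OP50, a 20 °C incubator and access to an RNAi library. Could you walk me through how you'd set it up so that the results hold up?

I'd first establish lifespan extension with 8 mM alpha-ketoglutarate as your positive control, then test each amino acid at 1, 5 and 10 mM. Neutralize the stocks, add them to cooled NGM agar, and include salt-matched controls.

Use freshly thawed N2, kept well fed for three generations. Synchronize by timed egg laying and transfer about 100 L4s per condition across four coded plates at 20 °C. Score by gentle prodding every two days, censoring missing, bagged or ruptured worms. Run three independent trials, comparing survival by log-rank test within each. Practice picking first, since rough handling shortens life. Controls should live roughly 18 to 20 days.

Adding 50 µM FUdR prevents progeny but can alter lifespan, so confirm hits without it, transferring daily during reproduction. Repeat on paraformaldehyde-killed, washed OP50 to exclude bacterial metabolism, and check pharyngeal pumping, because eating less also extends life.

For mechanism, test whether the benefit survives RNAi against daf-16, aak-2, pha-4, let-363 or atp-2, starting the last three at L4 to avoid developmental arrest. Use sequence-verified clones on 1 mM IPTG plates, and first confirm the extension on empty-vector HT115, since the diet differs.

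Worms also metabolize these compounds, so a hit may act through a product. Before hunting targets, knock down the likely converting enzyme and confirm by LC-MS that the product falls. If your compound stops working while feeding the product still extends life, look for the product's target.

RNAi reveals pathway requirements, so use your biochemistry to find binding targets by DARTS or thermal proteome profiling. ATP synthase subunit beta (ATP-2), the proposed alpha-ketoglutarate target, is your benchmark.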